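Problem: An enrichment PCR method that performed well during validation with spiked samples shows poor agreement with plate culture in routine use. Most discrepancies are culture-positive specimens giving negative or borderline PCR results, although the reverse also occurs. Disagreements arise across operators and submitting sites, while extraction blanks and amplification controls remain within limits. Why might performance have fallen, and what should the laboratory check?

The likeliest cause is that the target grows less well during enrichment of real specimens than it did in validation. Spikes are usually healthy laboratory strains, whereas natural cells may be sparse, injured by transport or antimicrobials, and outgrown by other flora. They then finish near the PCR detection limit. Blanks and amplification controls don't test this step, and the spread across operators and sites points to the method.

Next I'd suspect inhibition or poor extraction from real matrices, unless an internal control added to each specimen before extraction already excludes these. Third is primer or probe mismatch in circulating strains, or misidentification of the colonies. The reverse discrepancies probably reflect uneven sampling at low counts, dead cells or overgrown plates.

To separate these, take 10 to 20 discrepant specimens and a few concordant ones. First confirm the isolates' identity and test them directly by PCR. A true target that fails needs its target region sequenced and the assay revised. Then run the extracts neat and diluted 1:10. Dilution should add about 3.3 cycles, so a much smaller shift or an earlier signal indicates inhibition, calling for dilution or better cleanup. Spiking target cells into finished broth before extraction checks recovery, and poor recovery without inhibition calls for better lysis or purification.

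If those pass, test fresh enrichments by target-specific PCR and subculture at the start and every few hours to well past the usual endpoint. A target can keep rising after total growth levels off, as Histophilus somni can in broth from cattle nasopharyngeal swabs. Yours may not, so plot each target and harvest when they are jointly highest in naturally culture-positive specimens. Plot negatives separately, since pooling can hide a late rise.

Little fall in Ct by the usual endpoint with scant target on subculture implicates enrichment. Check broth lot, temperature, transport time and specimen to broth ratio, then try a few hours of nonselective recovery for injured cells, longer incubation for slow growth, or a more selective broth for overgrowth. Also check whether plating uses the swab first, and split one homogenized suspension between methods.

Meanwhile, keep culture running in parallel, subculture borderline broths and review negatives reported on PCR alone. Revalidate any change with a separate set of naturally positive specimens and low-level stressed spikes in real matrix.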